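This advice is for choosing a readout when you move an imaging assay of parkin recruitment to depolarized mitochondria into a new cell line. Counting puncta can detect an inhibitor in one line yet make it look inactive in another. In SH-SY5Y neuroblastoma cells overexpressing fluorescently tagged parkin, mean puncta per cell can miss partial inhibition that punctum intensity and total punctum area both detect. All three measures respond to depolarization, so a working positive control does not show that a readout can detect partial inhibition.

These cells can gather parkin into just one or two large puncta. Partial inhibition probably shrinks and dims the puncta while barely changing their number, although counts may also simply be noisier.

Where parkin forms few, large puncta, score relative intensity and total area. Calculate relative intensity as mean punctum fluorescence divided by mean fluorescence in the same cell's remaining cytoplasm. Calculate total area by summing the areas of that cell's puncta. Make sure that segmentation size limits retain large clusters. Cells without puncta have zero area and an undefined ratio, so report their frequency too. Inspect the mitochondrial channel as well, because a compound that alters mitochondrial clustering could shift both measures independently of recruitment.

The advantage of intensity and area holds in SH-SY5Y cells treated with the inhibitor kenpaullone at 1–10 μM and depolarized with 10 μM CCCP for 2 hours. With other inhibitors, stimuli, cell lines or recruited proteins, including endogenous parkin, record all three measures anyway, since they come from the same images.

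Before committing to a large screen in one of those other systems, compare the measures' effect sizes across unstimulated, fully stimulated and partly inhibited wells on at least three plates. Keep a readout that resolves the partial response. If none does, revisit segmentation and timing, as recruitment can be slower in some lines.

Counts do work in H4 glioma cells overexpressing tagged parkin, where the percentage of cells with more than three puncta detects the same inhibitor, although that score may miss weak effects. Keep a count-based score where it already resolves partial inhibition in your cells. Otherwise, record all three measures by default, and make relative intensity and total area the main readouts when parkin puncta are few and large.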